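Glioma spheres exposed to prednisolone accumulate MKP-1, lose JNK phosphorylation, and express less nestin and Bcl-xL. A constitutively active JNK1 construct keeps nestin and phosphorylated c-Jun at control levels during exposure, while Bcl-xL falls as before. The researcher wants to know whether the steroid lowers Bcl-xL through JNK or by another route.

Consider how these measurements arise in cells expressing JNK1 and JNK2. As a simple model, write an output as Y = aJ₁ + bJ₂ + C, where J₁ and J₂ are isoform activities, a and b are their weights, and C covers other inputs.

Treatment lowers both activities. Returning J₁ to normal leaves a deficit of bΔJ₂ + ΔC, where Δ means the amount lost. Failed rescue therefore fits either JNK2 dependence or another pathway. Nestin and c-Jun have their own weights, so their recovery cannot separate these terms. Replication merely measures the same sum more precisely.

To isolate b, knock down JNK2 alone, and compare with JNK1 knockdown, verifying selectivity and measuring both outputs. Divided labor predicts that Bcl-xL follows JNK2 and nestin follows JNK1. Combine knockdowns if neither acts, since redundancy escapes this additive model.

The same explanation predicts that two distinct pan-JNK inhibitors lower Bcl-xL, and that depleting the glucocorticoid receptor or MKP-1 blunts the steroid's effect, although MKP-1 also targets ERK and p38. Agreement makes JNK2 mediation probable, and an active JNK2 rescue tests it. Favor C if verified family-wide inhibition does nothing or restoring both isoforms fails.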